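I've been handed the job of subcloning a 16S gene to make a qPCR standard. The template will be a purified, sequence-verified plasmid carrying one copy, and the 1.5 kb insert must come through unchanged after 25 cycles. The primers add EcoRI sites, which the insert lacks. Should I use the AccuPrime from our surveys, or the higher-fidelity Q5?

Cutting the insert during digestion would be the obvious fear, but it has no internal site.

Choosing a 16S enzyme by its fidelity does give me pause, since a rating for one error can conceal another. In community PCR, unfinished strands prime on related genes, and Q5 can produce far more chimeras than AccuPrime despite miscopying less.

That requires different templates in one tube, though, and I have just one. An unfinished strand landing on another molecule finds the same sequence and completes the same gene. A miscopied base, meanwhile, would be inherited by the whole clone, with no denoising to remove it.

Fidelity is the right criterion here. I'll use Q5, clone the product and sequence the insert as usual.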